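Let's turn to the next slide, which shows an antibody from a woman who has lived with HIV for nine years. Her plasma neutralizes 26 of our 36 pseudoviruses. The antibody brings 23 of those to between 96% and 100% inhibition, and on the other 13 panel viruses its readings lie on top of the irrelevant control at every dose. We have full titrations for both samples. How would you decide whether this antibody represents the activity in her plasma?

Your first thought is probably to compare IC50 with plasma ID50, and here you would be right. It is worth knowing why.

That comparison goes wrong when an antibody blocks only part of each virus population. If a curve flattens at a third of full inhibition, it never yields an IC50, and a virus that the antibody plainly recognizes gets listed as resistant. With several curves flattening near or below half, you would score the panel at an absolute 20% inhibition and check that threshold against controls.

Now look at her curves. They either rise essentially all the way or never leave the baseline. There is no partial activity for the 50% line to miss, and lowering the line would only bring us closer to the noise. We keep IC50.

First, fit each responding curve and read off the concentration giving 50% inhibition. Record the flat ones as greater than the highest concentration tested.

Second, classify the plasma results using a cutoff fixed beforehand, such as an ID50 above 100, and cross the two sets of calls. On this slide, 23 viruses are sensitive to both, three to plasma alone, and ten to neither.

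Third, rank the viruses by IC50, letting the resistant ones tie for least potent, and compute Spearman's correlation with ID50. You are looking for a strongly negative value, since an easily neutralized virus needs little antibody and is still blocked by very dilute plasma.

Fourth, report breadth at IC50 and IC80, with the maximum inhibition for every virus.

Finally, get independent evidence. Take established mapping pseudoviruses that lack the antibody's epitope and ask whether her plasma also loses activity against them.

If those results agree, you have good support for a shared specificity. The three leftover viruses really do resist this antibody at the doses tested, so something else in her plasma must cover them.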